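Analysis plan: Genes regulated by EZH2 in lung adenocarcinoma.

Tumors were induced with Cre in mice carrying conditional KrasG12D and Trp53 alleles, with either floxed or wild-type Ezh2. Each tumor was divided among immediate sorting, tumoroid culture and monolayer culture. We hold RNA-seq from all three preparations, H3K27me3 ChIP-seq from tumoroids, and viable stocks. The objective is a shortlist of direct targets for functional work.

Genotypes will be contrasted within each preparation, because the response to deletion differs by system and a pooled estimate could hide opposing changes.

We expect Hox derepression only in monolayers. Null tumoroids should hold residual H3K27me3 over Hox, Sox and Nkx promoters, so a standard Polycomb target list would overpredict their response. Lung-lineage genes that lose the mark, including Foxp2, are the likelier responders in tumoroids and tumors.

1. Knockout status will rest on EZH2 protein and total H3K27me3. No sample will fail for lacking Hox transcripts.
2. Hox counts will be tabulated ahead of filtering, with silent genes labeled unexpressed and given no fold change.
3. Shortlisting will require log fold change above 0.5 and FDR below 0.05 in both tumoroids and sorted cells, plus a tumoroid peak that is lost or reduced at least twofold.
4. Candidates must be repressed by reintroduced wild-type EZH2 and unaffected by an inactive mutant.

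We will also record S-phase fractions and media. Slower division might let EZH1 maintain the remaining peaks, but this is unproven, and medium could contribute to format differences.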